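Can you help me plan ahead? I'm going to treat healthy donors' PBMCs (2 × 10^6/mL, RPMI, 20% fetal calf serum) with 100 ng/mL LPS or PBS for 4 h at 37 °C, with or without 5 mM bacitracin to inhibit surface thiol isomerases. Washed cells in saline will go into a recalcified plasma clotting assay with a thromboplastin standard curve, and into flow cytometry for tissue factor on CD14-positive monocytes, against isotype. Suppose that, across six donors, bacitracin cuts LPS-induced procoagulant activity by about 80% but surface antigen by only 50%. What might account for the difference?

The likeliest explanation is that bacitracin both reduces the amount of surface tissue factor and leaves the remainder less active. Half the antigen giving a fifth of the activity means that activity per unit of antigen has fallen to roughly 40% of the LPS-only value.

The two assays measure different things. The antibody generally detects tissue factor whether or not it is active, and much of the protein on monocytes is cryptic, contributing little to clotting. Full activity depends on exposed phosphatidylserine and has also been proposed to depend on the Cys186–Cys209 disulfide, which protein disulfide isomerase may regulate. Inhibiting surface thiol isomerases could therefore leave more of the protein cryptic. The fall in antigen itself suggests reduced induction, reduced delivery to the surface or increased loss during the four hours.

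Could bacitracin simply be interfering with the clotting assay? That would require substantial carryover, and washing should dilute the free drug by orders of magnitude. Your thromboplastin curve also handles the nonlinear relation between clotting time and activity, provided the samples fall within its range. For the comparison, express antigen as background-subtracted fluorescence intensity across all CD14-positive cells, because percentage positive does not scale with the amount of protein.

The result would fit a role for thiol isomerases without establishing one. Bacitracin is a weak, nonselective inhibitor, and 5 mM is about 7 mg/mL, enough for effects on membranes or LPS signalling to be plausible.

To locate the effect, add bacitracin only at the end of LPS stimulation, when the antigen is already present, and see whether activity still falls. Annexin V staining with a viability dye would address the lipid explanation, and an unrelated inhibitor or blocking antibody would test protein disulfide isomerase. If ionophore treatment narrows the gap to about the twofold difference in antigen, that would support a larger cryptic fraction.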